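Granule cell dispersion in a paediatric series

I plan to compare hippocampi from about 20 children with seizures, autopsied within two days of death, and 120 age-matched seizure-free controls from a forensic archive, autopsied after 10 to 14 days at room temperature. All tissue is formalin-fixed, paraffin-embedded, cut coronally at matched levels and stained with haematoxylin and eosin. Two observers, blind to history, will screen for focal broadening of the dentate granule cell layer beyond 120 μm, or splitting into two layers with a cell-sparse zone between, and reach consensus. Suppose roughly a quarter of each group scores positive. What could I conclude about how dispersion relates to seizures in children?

I want to trace the granule cell layer from life to the slide. In the seizure group, it reaches formalin within two days, probably reasonably intact. In the controls, it first spends 10 to 14 days at room temperature, by which time brain is usually badly autolysed and putrefying, sometimes semiliquid. Neuropil loosens, gas opens clefts, and the soft tissue stretches during removal and slicing. Fixation preserves those distortions, and processing can widen the cracks.

What reaches the observers could then be a broadened band or two layers with a sparse zone between, which is exactly the definition of dispersion. Decay can also work the other way, as nuclei stop staining and real dispersion becomes unreadable. Discarding the worst specimens would leave a selected remainder.

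Could this be large enough to matter? A quarter of the controls is about 30 children, and after that delay artefact could plausibly account for many or all of them. It won't cancel, because the intervals don't overlap between groups, which also prevents statistical adjustment. Consensus won't remove it either, since both observers see the same damage, and that damage probably reveals the group.

I couldn't conclude that dispersion is unrelated to seizures, or that it occurs in living seizure-free children. The matching rates could conceal a real excess with seizures. I could say only that about five of 20 seizure cases showed it, and that the controls aren't interpretable. I'd obtain age-matched controls autopsied within two days, stored and fixed comparably, and grade preservation before scoring dispersion.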